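Dear student,

Seeing cells glow despite a mutation in their fluorescent reporter's splice site, a hurried reader would decide that the altered base has no role in splicing. Yet it belongs to a nearly invariant pair. Strong neighbouring sequence and plentiful plasmid probably keep the signal going, and changing both bases extinguishes it. One injury to a well-supported system can be surprisingly easy to hide.

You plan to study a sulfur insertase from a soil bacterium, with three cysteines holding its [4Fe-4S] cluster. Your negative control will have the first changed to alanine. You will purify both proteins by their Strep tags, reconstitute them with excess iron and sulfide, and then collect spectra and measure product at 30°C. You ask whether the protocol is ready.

Your control also loses just one of several supports before being given every advantage, and abundance can make up for weakness. The two untouched cysteines resemble the reporter's surviving sequence, while the iron and sulfide resemble its surplus plasmid. The chemistry differs, but I suspect that your baseline will be high, tempting you to dismiss either the ligand or the cluster.

A thermophilic insertase missing one ligand can reach nearly normal absorbance and some two-thirds of normal activity, probably because reconstitution fills the impaired site. Yours may differ, since single changes do kill many iron-sulfur enzymes.

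So please don't rely on that control untested. Make the other singles, the three doubles and the triple. Take spectra as soon as each is purified, keeping air exposure alike, and divide its A410/A280 by the wild type's. Repeat after identical reconstitution and desalting, watching for a defect that disappears. Then assay equal amounts for progressive loss, and use the triple as your negative if it stays folded and gives background activity.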